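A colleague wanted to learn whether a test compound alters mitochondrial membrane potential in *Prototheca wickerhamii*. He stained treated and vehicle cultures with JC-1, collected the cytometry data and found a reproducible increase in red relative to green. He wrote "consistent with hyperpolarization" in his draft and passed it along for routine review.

Run a CCCP control alongside both groups, stained identically, before keeping that phrase. Limited evidence shows that this depolarizing agent can increase red/green in *P. wickerhamii*, so even cautious wording may mislead. Divide the background-corrected CCCP ratio by the vehicle ratio. A value clearly below 1 provisionally supports your interpretation, pending another uncoupler-validated probe. With any other outcome, or no control, claim at most a possible mitochondrial perturbation of unknown direction, and explain why. Substituting "depolarization" would be equally unsupported, since the dye might be responding to something else.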